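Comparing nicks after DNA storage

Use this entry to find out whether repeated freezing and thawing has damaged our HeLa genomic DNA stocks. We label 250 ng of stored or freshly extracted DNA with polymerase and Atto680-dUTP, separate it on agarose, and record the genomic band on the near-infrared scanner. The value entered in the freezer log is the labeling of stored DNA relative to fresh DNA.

Band fluorescence comes from dye incorporated at nicks and, with some Atto680-dUTP lots, from impurities that migrate to the same place. Direct loading can therefore make damaged and fresh stocks look misleadingly alike, even when free nucleotide is well separated.

1. Include full-dye blanks lacking DNA or polymerase. The first detects comigrating impurities, and the second also detects dye adhering to DNA.

2. **Purify all stopped reactions, blanks included, on P30 gel-filtration spin columns before loading.** The resin traps small molecules, removing an error that calibration cannot fix.

3. For every new lot, also run unpurified blanks, because contamination is unpredictable. Columns are optional only when these are negligible beside the dimmest sample. Repurify if cleaned blanks still show appreciable signal.

4. Quantify DNA after the spin, since losses differ between tubes.

5. Subtract the no-polymerase intensity, then divide by the product of the in-gel calibration slope and band DNA mass, so that lanes are comparable.

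6. Confirm linearity using stored and fresh DNA mixed at constant total mass. Log only the ratio, since a nick can take several labels.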